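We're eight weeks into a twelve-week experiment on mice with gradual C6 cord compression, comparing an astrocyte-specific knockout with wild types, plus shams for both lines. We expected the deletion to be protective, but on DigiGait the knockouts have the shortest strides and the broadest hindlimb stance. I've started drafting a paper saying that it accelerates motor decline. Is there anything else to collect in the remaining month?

Hold that claim, because your knockouts could be stronger yet hurting more, and guarding can look like weakness on DigiGait. Add von Frey and tail flick testing to every remaining session. At week twelve, compare each line with its shams on swim speed, which largely removes paw loading, and rotarod. Postpone rod training until the endpoint in case it rehabilitates them. Let those two tasks decide the motor ranking. If hypersensitive knockouts outperform wild types, suspect guarding. This explanation is only lightly tested, so see whether non-sedating pain relief lengthens their steps.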